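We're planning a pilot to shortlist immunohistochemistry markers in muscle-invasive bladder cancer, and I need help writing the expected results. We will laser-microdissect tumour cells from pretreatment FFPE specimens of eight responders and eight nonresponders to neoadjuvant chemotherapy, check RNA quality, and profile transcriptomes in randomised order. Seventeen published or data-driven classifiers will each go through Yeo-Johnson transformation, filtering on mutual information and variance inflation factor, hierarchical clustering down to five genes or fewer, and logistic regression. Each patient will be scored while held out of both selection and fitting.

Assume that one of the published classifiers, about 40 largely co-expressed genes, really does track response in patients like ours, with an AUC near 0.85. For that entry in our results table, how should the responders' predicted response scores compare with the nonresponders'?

Your responders and nonresponders will be scored by slightly different models, and that difference doesn't cancel. Assuming you leave out one patient at a time, a held-out responder is scored by a model trained on seven responders and eight nonresponders, while a held-out nonresponder gets the reverse. The baseline probabilities are therefore about 0.47 and 0.53, a handicap to responders of about 0.27 in log odds. For an uninformative or very heavily penalised model, this can reverse the ranking. An AUC of 0.85, however, implies a separation of roughly 1.5 standard deviations, or about two log-odds units in a calibrated model. You would have to lose most of that signal for the handicap to win.

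Could gene reduction lose that much? Mutual information is noisy with fifteen patients, and the variance inflation filter targets exactly the correlation that characterises this signature. But co-expressed genes largely carry the same information, so a few survivors should represent the shared programme even if their identities change between folds. You do need to prune stepwise, after narrowing the list, because ordinary variance inflation factors cannot be estimated for 40 genes in fifteen patients. Fitting up to five coefficients will add noise, which should weaken the separation without reversing it.

For that entry, write that responders are expected to have higher held-out predicted response scores than nonresponders, with some overlap. As a rough estimate, expect a cross-validated AUC of 0.7 to 0.8, somewhat below the true 0.85, with wide uncertainty at eight patients per group. The selected genes may vary between folds because they substitute for one another, so you can reasonably choose among them for immunohistochemistry on expression level and antibody quality.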